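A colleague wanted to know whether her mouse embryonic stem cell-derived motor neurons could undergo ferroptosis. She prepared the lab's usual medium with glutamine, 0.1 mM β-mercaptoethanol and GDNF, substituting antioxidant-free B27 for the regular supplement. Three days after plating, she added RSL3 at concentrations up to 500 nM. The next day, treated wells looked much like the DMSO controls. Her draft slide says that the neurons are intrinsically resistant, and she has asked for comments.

The slide's claim is premature, because β-mercaptoethanol stayed in the medium. This thiol can block RSL3 killing despite antioxidant-free B27, although the drug hits GPX4 downstream of cysteine supply. Not every lab sees this, so she should test it directly.

She should split one differentiation into arms with and without the thiol, replacing the medium fully and making drug dilutions to match. After confirming that controls tolerate removal, she should compare 24-hour curves from about 2 µM to below 1 nM, each normalized to its own vehicle. Killing that appears only after removal would overturn her conclusion.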